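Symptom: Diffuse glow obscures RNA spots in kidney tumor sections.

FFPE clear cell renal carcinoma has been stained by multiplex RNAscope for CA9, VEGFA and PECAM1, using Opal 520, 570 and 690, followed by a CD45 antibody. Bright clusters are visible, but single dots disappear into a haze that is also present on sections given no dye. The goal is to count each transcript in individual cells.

Cause: The tissue is autofluorescent.

Remedy: Stain new sections, inserting a photobleach between AMP3 and the first HRP reagent.

1. Pretreat normally, keeping the kit's peroxide block, retrieval and protease.
2. Hybridize, complete AMP1 through AMP3, and rinse in PBS.
3. Lay slides in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, on a white lightbox, for 30 minutes.
4. Rinse well with sterile deionized water, then wash buffer, because residue could inhibit HRP.
5. Develop each channel, stain for CD45, counterstain and mount.

Caution: Do not fold the bleach into pretreatment. That weakens staining, probably because alkali attacks RNA before probes bind, and expressing cells may read as negative. Bleaching finished slides endangers the Opals. Completed amplification trees withstand treatment well enough for counting.

Verification: Support for this timing is qualitative. Image adjacent PPIB and dapB sections, bleached and unbleached, at identical settings. Look for lower background, steady PPIB counts and blank dapB. If counts drop, reduce the time and keep the order.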